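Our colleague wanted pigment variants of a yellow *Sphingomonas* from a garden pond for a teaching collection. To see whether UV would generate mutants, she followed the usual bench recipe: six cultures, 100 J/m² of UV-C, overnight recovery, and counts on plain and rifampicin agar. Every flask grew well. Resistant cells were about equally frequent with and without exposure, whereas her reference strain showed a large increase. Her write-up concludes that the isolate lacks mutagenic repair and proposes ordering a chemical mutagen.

**Review**

The conclusion goes beyond the data, because only one large dose was tried and nobody counted its survivors. A flask can grow well from a tiny remnant of the population, and that remnant may contain hardly any induced mutants. Six cultures repeat the same problem six times. The reference strain shows that the assay works for an organism of its own tolerance.

In pseudomonads, a weak or absent response at this dose can become severalfold to tens of times background under gentler exposure. That knowledge rests on few strains and may not carry over to *Sphingomonas*, but it is cheap to check.

She should grow independent cultures to mid-exponential phase and expose portions to 0, 2, 5, 10, 20 and 100 J/m². Medium, cell density and depth must stay constant, as each affects how much light reaches the cells. Controls with and without Pol V belong at every dose.

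Immediately after exposure, she should take viable counts from those same liquids. Irradiating cells on agar would not reliably give the same survival. After overnight recovery in the dark, she should calculate mutant frequency as resistant cells over total viable cells. Induction is the median exposed frequency over the median unexposed frequency, assessed at each dose by a rank-based test with a multiple-comparison correction.

If the smallest dose works best or remains very lethal, she should add smaller ones. If nothing dies anywhere, she should inspect the lamp and shielding before trying larger ones.

The revised write-up should list dose, survival and induction together. Until then, her result is inconclusive because lower doses were not tested, and the claim about repair should be removed. A dose giving clear induction with plenty of survivors would let her start the pigment screen without the chemical.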